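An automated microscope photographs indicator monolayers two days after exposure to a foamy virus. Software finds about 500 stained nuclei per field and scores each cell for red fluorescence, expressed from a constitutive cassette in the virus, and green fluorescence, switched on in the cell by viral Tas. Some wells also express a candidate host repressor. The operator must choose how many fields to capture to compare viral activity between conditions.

The usual approach is to image enough fields for a few hundred red cells, assuming that most will be green. This overlooks the separate origins of the colors. Red requires only a working cassette. Green also requires functional Tas, initially made from a weak internal promoter. Silent or defective genomes can therefore give red alone.

Let f be the probability that a cell is red, and p the probability that a red cell is green. Among N cells, we expect Nf red cells and k = Nfp double positives. Hence:

N = k/(f × p).

The binomial variance of the estimated p is p(1 − p)/(Nf). Taking its square root and dividing by p gives a relative standard error of sqrt((1 − p)/k).

The crucial input is p. Start near 0.1 even for permissive cells, since assuming 0.5 could leave you fivefold short. Support for this value is limited, so first measure f and p in wells infected at low multiplicity.

For k = 225 and f = 0.05, p = 0.1 calls for 45,000 cells, or 90 fields, giving about 6% error. At p = 0.01, it takes 900 fields. Calculate each condition separately.

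The same model locates inhibition. Repressing the internal promoter chiefly reduces p. If red were linked to Tas, however, the visible fraction would be roughly f × p, so repression would reduce red titer while overlap stayed high. Always report both titer and share.

Finally, test the model's assumptions:

1. Confirm that green reports Tas by expressing linked RFP and Tas constitutively from an unrelated vector. Most red cells should respond, though Tas may exceed infection levels.
2. Assess integration through drug-resistant colonies from a single-cycle vector with constitutive resistance, including an integrase inhibitor control.
3. Confirm a single round by checking that adding this inhibitor at 24 hours leaves the 48-hour counts unchanged.

Nothing here separates latency from defective genomes or cassette effects. Claiming latency requires reactivation.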